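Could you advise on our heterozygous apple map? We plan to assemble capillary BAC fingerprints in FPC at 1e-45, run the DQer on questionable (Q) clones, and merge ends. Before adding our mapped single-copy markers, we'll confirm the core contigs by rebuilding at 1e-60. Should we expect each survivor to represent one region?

Not necessarily, because your confirmation recycles the measurement it is meant to confirm, and a misleading signal will satisfy both. Ciliary beat frequency and moving area can both look healthy in dying tissue, possibly because debris moves the pixels behind each number. Your common signal is shared bands, so strong false matches could pass as secure overlaps.

Grapevine chimeras can form in the initial build, ahead of any merging, and mostly survive both the DQer and 1e-60. Findings elsewhere are inconsistent, so test this in apple. Rank contigs by their remaining Q fraction, treating about 20% or more as a warning. Run your markers on several clones from each part, doing the same for random low-Q contigs to check the threshold. Split those with at least two clones on each of two chromosomes.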